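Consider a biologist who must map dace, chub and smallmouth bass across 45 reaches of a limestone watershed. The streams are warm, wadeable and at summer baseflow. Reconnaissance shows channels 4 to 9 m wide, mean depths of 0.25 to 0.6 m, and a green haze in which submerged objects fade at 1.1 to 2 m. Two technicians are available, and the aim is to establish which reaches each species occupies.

These reaches should be surveyed by snorkeling. Haze makes a net seem safer, but declining clarity reduces seine detection as well, and snorkeling can keep its lead down to about 1 m visibility. For open-water minnows and bass, it often yields two to three times as many detections, though sometimes the methods are about even. Depth improves snorkel detection up to roughly 0.4 m and does nothing for seining. Fast current hinders both.

1. Measure horizontal underwater visibility. Snorkel wherever it exceeds 1 m and the targets swim in the open and are recognizable underwater. Use capture methods in murkier or excessively shallow water, or when specimens are needed.

2. Mark reaches of 100 to 200 m. In good daylight, move upstream at about 2 m per minute through all wadeable habitat, with one or two observers in lanes according to width. Where a mask cannot be submerged, walk slowly and scan the bed.

3. Make at least two visits in the season, recording clarity, depth, velocity and temperature each time.

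4. For untested species, apply both methods at some reaches. Snorkel first, since hauling a net disturbs the habitat.

5. Fit an occupancy model with detection probability p given by logit(p) = species + method + clarity + depth + depth² + velocity + temperature, each term having fitted coefficients. Allow species, clarity and depth effects to differ by method.

6. For each method, calculate (1 − p)^k, the chance of missing an occupied reach in k independent visits. If p were 0.6, two visits would miss 16%; at 0.2, they would miss 64%. Inspect the uncertainty intervals and add visits or another method where misses remain likely.

This guidance rests on few species and concerns a 3 m seine. It does not rank larger seines or electrofishing, and the advantage may vanish for darters and other cryptic, bottom-dwelling or cover-bound fishes.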